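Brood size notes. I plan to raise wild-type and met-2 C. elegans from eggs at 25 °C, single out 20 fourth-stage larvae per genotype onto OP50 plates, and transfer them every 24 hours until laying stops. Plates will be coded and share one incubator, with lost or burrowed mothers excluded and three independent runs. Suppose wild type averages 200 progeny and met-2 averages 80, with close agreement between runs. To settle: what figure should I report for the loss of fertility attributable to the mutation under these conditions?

The straightforward figure is a 60% reduction in brood size, since (200 − 80)/200 = 0.60. That is 120 fewer progeny per mother, leaving met-2 with 40% of the wild-type brood.

Could the rearing temperature be causing the loss through a heat shock response? Growth at 25 °C is near the top of the normal culture range and is mildly stressful, which fits a wild-type brood of 200 against roughly 300 at 20 °C. It is well below the roughly 33 to 35 °C normally used for heat shock, however. More importantly, to confound the comparison, the heat exposure would have to differ between genotypes, and both are raised from eggs in the same incubator. The general cost of warmth is already included in the wild-type baseline. If met-2 animals tolerate that warmth less well, their sensitivity is part of the mutation's effect at 25 °C, which is exactly what I am measuring. The percentage may differ at 20 °C, but I am making no claim about that temperature.

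The 60% figure therefore holds. I will give the number of mothers scored and excluded for each genotype, and calculate the confidence interval from the three independent runs. The report will state that met-2 reduces mean brood size by 60% at 25 °C, from 200 to 80 progeny per hermaphrodite.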